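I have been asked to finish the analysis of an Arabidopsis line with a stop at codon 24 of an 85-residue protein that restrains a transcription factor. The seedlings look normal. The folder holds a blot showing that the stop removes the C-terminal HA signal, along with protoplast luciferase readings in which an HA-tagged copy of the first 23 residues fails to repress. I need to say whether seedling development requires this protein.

If I wrote "dispensable" today, I could be describing a plant that still has a working repressor. The blot cannot see anything that ends before HA, and the luciferase assay tested a fusion the plant never makes. Nine extra residues could disable a peptide of only 23.

So I need to assay the exact mutant allele, untagged, beside wild type, empty vector and a version that makes no peptide. I will put a stop at codon 2 and check that no downstream in-frame start can supply a shorter product. That also keeps the RNAs nearly identical.

From the normalized signals, I will calculate (null − mutant)/(null − wild type). A value near zero supports lost repression, while one near or above one means it survives. I know of little evidence on how often this happens, so I have to measure it.

Then I need true null seedlings. If only they are defective, I will try rescue with the untagged fragment. If they are normal too, the protein is dispensable under our conditions. For now, the requirement is unresolved.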